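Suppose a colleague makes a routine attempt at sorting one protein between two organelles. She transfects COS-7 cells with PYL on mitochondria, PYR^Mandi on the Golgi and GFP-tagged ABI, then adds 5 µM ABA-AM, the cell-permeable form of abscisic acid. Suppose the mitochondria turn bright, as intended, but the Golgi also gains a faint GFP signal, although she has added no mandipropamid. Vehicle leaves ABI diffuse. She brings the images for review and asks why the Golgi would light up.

Her images fit a known behavior of this pair. In COS-7 cells, 5 µM ABA-AM weakly induces ABI binding to PYR^Mandi, even though that receptor was engineered for mandipropamid. Mandipropamid does not detectably activate PYL.

The reason is unsettled. The engineered pocket may retain some affinity for abscisic acid, or the engineered receptor may associate with ligand-bound PYL–ABI complexes. Her images cannot distinguish these possibilities.

The weakness in her attempt is that it treats the receptors as independent switches. She should express each one alone with GFP-ABI and compare vehicle, the intended ligand and the other ligand at her working dose and exposure time.

The first remedy to try is less ABA-AM. In COS-7 cells, 200 nM keeps off-target binding below a tenth of complete binding and still recruits ABI to PYL within ten minutes, although its cost in intended binding is uncertain. She should repeat the two-receptor experiment at that dose and keep it if the mitochondria recruit enough ABI and the remaining Golgi signal is tolerable.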